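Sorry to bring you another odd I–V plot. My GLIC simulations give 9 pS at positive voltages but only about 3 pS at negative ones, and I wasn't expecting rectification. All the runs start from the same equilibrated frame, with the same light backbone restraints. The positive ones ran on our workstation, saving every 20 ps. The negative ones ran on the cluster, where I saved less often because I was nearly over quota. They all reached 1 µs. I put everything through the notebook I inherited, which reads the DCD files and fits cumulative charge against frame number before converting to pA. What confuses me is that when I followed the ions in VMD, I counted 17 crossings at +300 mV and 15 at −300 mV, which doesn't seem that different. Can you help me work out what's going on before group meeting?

The rectification is almost certainly an analysis artefact. Your VMD counts give 9 pS at +300 mV and 8 pS at −300 mV, each uncertain by about 2 pS.

My best bet is that the notebook loses charge when ions move far between sparse frames, through a jump cutoff, faulty unwrapping or a requirement to see them mid-pore. Check the time conversion too, although a hard-coded 20 ps alone would inflate your negative currents.

To test this, thin a positive trajectory to the cluster's saving interval and rerun the notebook. If the final cumulative charge drops, fix the counting. If only the current changes, fit against actual time, using the interval from your run config.

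For group meeting, show the hand counts, with each net crossing per microsecond contributing 0.16 pA.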